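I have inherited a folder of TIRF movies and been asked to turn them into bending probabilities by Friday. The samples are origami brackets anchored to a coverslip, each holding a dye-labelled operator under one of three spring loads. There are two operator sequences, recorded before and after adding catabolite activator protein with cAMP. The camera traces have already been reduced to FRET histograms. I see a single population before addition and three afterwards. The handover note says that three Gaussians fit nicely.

A nice fit tells me the shape of the histogram, but it cannot tell me what the central population is. Nor can the recordings made before addition, since a signal needing protein and origami together would be missing there too. I do not know whether these brackets produce one, but using a camera does nothing to close that gap.

So my priority is to tether each labelled operator without its bracket and image it with and without protein. I will match buffer, cAMP, concentrations and trace selection. That gives me unbent and bent positions for each sequence. I also need both recordings for brackets with the spring cut, so that I have the carrier without load.

Then I can decide. Central density on the bare operator, or a systematic trend with load or added factors, means I must not fix its area. I would look into dye behaviour, a true intermediate or switching with dwell times around one camera frame or shorter. Density that is absent from bare operators but persists across loads, including zero, on both sequences and preferably with a second protein, counts as carrier background. Position alone will not do, because a real bent complex can sit mid-range.

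If the controls point to background, I will normalise the histograms and estimate its area where the outer peaks are furthest apart. Protein-free data get one Gaussian. The rest get unbent and bent Gaussians plus a central one locked to that area. Dropping it could pull the main peaks inward, while freeing it could swallow bent molecules.

My probability is then A_bent/(A_bent + A_unbent). Adding the central area to the bent count would flatten the load dependence.

Finally, I will check all residuals and shift the locked area up and down to see whether the conclusions hold. The report will show the controls and describe the component as background of unknown cause.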